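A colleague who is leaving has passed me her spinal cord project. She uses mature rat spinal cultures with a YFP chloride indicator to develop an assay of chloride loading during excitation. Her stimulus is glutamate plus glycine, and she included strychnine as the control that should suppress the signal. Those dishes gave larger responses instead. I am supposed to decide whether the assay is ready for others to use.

My first thought is that glutamate acidified the cells and quenched the indicator. Yet glycine receptors also provide a shunt that restrains depolarization. With strychnine closing them, the same stimulus could push voltage much further and drive extra chloride through whatever is still open. At room temperature the passive level is [Cl]out × 10^(Vm/59), with Vm in millivolts, so another 20 mV would roughly double it. Her control may be reporting correctly.

I'll begin by rerunning the stimulus, with and without strychnine, after swapping bath chloride for gluconate down to about 8 mM. If the extra signal goes away, entry is the likely explanation. If it stays, I'll pursue pH and optical effects. A pH dye belongs in both baths, since the swap can disturb pH itself.

Next comes current clamp in tetrodotoxin, comparing strychnine, the stimulus and both together. I'm looking for a larger depolarization with the combination. Gramicidin patches will tell me whether voltage actually exceeds chloride reversal, as passive entry requires.

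Even agreement would leave causation unproven. To test that, I would hold voltage fixed and see whether the enhancement disappears.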